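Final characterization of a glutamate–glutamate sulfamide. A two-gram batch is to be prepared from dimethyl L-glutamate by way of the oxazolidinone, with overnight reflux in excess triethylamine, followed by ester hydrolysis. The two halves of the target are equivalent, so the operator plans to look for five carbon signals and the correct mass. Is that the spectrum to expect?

There may be more than five signals. This route can deliver the glutamate–glutamate sulfamide as a diastereomer mixture, and the mass will be correct either way. Do not label extra lines an impurity until you have tested them.

To identify them, make a reference using D-glutamate ester for one half. Spike it into crude and purified samples and examine them by NMR or HPLC, confirming that the diastereomers resolve. If the extra signals grow, they belong to the epimer.

To locate the source, check the starting ester's enantiopurity, then compare ratios early in the reflux, late in the reflux and after hydrolysis. Epimerization in hot base is only one possibility. A rising fraction implicates that step, and a steady one points to something earlier.

Keep the route if the resolving method finds one diastereomer. If enantiopure ester gives two, first try the entire sulfamoyl chloride procedure: base-free activation with sulfuryl chloride in refluxing acetonitrile, triethylamine addition in ice-cold dichloromethane with 30 minutes of coupling at room temperature, and room-temperature LiOH hydrolysis. Then measure the ratio again.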